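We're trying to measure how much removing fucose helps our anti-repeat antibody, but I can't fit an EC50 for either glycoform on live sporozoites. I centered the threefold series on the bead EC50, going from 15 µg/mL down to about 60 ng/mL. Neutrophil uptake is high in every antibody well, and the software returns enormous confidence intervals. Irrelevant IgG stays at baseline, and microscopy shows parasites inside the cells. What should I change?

Go much lower in concentration, because both glycoforms are probably on the plateau throughout. Potent anti-repeat antibodies can drive strong sporozoite uptake at low ng/mL concentrations, where beads show nothing, so the bead EC50 is a poor guide. The dense coat of native repeats may explain this, and your controls support real, specific uptake. Your highest doses may also kill parasites directly, confounding the readout.

The midpoint for your antibody is uncertain, so run a pilot with six fivefold dilutions from 125 to 0.04 ng/mL, plus a no-antibody well, and go lower if uptake stays high. Check viability at the top dose without neutrophils. Dilute in buffer with BSA in low-binding plastic, changing tips at each step. Then center a 10 to 12 point threefold series on the transition, extending it enough to capture both plateaus for both glycoforms.

If nearly all the parasites are consumed, shorten the incubation, comparing 5, 15 and 30 minutes. Keep parasite number and volume fixed. If the midpoint shifts with parasite number, antibody depletion may be hiding a potency difference, so use fewer parasites or a larger volume.

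Compare the glycoforms on the same plate with at least three donors, fit a shared bottom, and report the EC50 ratio per donor. The difference may be small even with good curves. Removing fucose improves binding to FcγRIII, but neutrophil phagocytosis depends heavily on FcγRIIa, and stronger FcγRIIIb binding doesn't always help. If the curves overlap, an FcγRIIIa binding or reporter assay will confirm that the afucosylated batch has the expected gain.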